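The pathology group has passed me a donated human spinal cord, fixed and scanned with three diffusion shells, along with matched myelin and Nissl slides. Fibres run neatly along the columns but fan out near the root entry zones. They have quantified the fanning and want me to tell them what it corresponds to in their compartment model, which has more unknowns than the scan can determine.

What else changes where fibres fan? If myelin thins there, my fanning slope will include thinning. Either reduces anisotropy, but fanning cannot move the direction-averaged signal. Even a little movement contributed by density could make me announce that extra-axonal water has displaced axons.

So the decisive choice is a shared design matrix containing an intercept and both stains' centred area fractions and dispersions. I'll fit it to l=0 and l=2 for every shell, take Δy as the predicted change between fanning's 0.1th and 99.9th percentiles, and bootstrap voxels for covariance C.

For interpretation, I'll simulate around 20,000 cord-appropriate parameter sets and perturb parameters singly, or fractions in balanced pairs. That supplies derivative means μ and covariances Σ, conditional on my intercept. Each candidate's weight is N(Δy; aμ, a²Σ + C), integrated over steps a of either sign and then normalised.

I don't know that this carries over to cord. If density and fanning are uncorrelated, adjustment may change nothing. I'll compare adjusted and unadjusted winners, and accept neither without overlaying its prediction on the measurements.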